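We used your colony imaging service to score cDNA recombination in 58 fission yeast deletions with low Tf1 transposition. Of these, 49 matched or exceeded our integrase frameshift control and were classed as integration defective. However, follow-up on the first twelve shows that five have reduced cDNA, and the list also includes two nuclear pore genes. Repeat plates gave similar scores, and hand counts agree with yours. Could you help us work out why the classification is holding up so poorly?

The likeliest problem is using the integrase frameshift as the cutoff, since your repeats and hand counts support the scores. That control lacks integrase protein, which raises Tf1 recombination even without catalysing integration. Your deletions presumably carry intact Tf1, so one that only matches the frameshift is roughly a third below the level expected for a pure integration block. Reduced cDNA or impaired nuclear import could therefore pass. The assay may also respond weakly to cDNA losses, especially on crowded plates.

I would treat the 49 as unclassified and proceed as follows:

1. Put two or three integrase active-site mutants into the parent, confirming that they abolish integration but retain normal protein levels.
2. Plate dilutions and count recombinants per viable cell for these, intact Tf1, the frameshift and your candidates, including a reverse transcriptase mutant for background. Set the cutoff slightly below your own active-site mean. If low-cDNA strains still pass, the assay cannot stand in for measuring cDNA.
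3. Put the frameshift reporter into the five low-cDNA strains, both pore mutants and the parent. A drop relative to the parent reveals a defect that integrase was masking.
4. Measure cDNA by Southern blot and Gag and integrase by immunoblot in the remaining candidates.

Meanwhile, reanalyse the existing scores against intact Tf1 in the wild-type host. If those five fall just above the frameshift, that supports a permissive cutoff.

Reserve "candidate integration defect" for strains with normal protein and cDNA that pass the new cutoff. Check nuclear localisation of Gag or integrase in the pore mutants, since normal total cDNA does not establish import.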